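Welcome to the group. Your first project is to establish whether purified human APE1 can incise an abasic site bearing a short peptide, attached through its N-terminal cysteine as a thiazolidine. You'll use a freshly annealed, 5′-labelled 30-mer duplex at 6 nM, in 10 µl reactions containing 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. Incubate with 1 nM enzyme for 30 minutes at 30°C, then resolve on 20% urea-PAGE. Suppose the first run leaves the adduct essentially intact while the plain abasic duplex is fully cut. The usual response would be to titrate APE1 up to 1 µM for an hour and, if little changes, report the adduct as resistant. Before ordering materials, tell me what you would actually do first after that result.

The fully cut control shows that the enzyme is active, although a finished reaction says little about how much faster the plain site is cleaved. Could the adduct have failed to anneal? A short peptide is unlikely to melt a 30-mer at 30°C in this much magnesium. Could the thiazolidine have reversed? That would regenerate a cleavable abasic site, the opposite of what we see. Too little enzyme remains possible, and the usual titration would address it.

However, that titration would hold the buffer constant, and the control only validates the buffer for APE1's easiest substrate. Ordinary abasic incision works well in 10 mM MgCl2, whereas APE1's activities on less conventional substrates, including incision beside damaged bases and 3′ trimming, generally favour much lower magnesium and lower ionic strength. A ring-opened sugar carrying a peptide could well behave like those substrates. If so, even 1 µM enzyme might cut poorly, and we would be calling the adduct resistant when the limitation was our buffer.

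So I would first vary the magnesium, using 0.1, 0.5, 2 and 10 mM MgCl2 with 1, 10 and 100 nM APE1, keeping everything else fixed. Sample at 5 and 30 minutes, because low magnesium also favours the exonuclease, which could shorten the product and obscure the incision site. Include a no-enzyme adduct reaction in each buffer, so that spontaneous cleavage or loss of peptide is not mistaken for activity on the adduct.

I am confident that this is the right first experiment, though much less sure that it will reveal efficient cutting. Go up to 1 µM only afterwards, in the best buffer, and describe any remaining resistance as applying to the conditions tested.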